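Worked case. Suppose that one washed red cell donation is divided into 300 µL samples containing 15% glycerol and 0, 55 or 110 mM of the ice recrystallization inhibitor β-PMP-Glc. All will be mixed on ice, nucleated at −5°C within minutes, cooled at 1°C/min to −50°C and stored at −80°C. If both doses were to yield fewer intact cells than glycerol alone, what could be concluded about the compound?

Donor variation, usually the first objection, cannot explain the difference, because all the samples share one donation.

The real limitation is that the design varies how much additive the cells receive while testing only one way of receiving it. When protection depends on prior contact with cells, inadequate contact need not merely weaken it. It can leave the cells worse off than no treatment, so that a useful substance appears simply toxic.

Here the contact is short and cold. Under those conditions, 110 mM β-PMP-Glc lowers integrity by 10–20 percentage points, whereas after 5–10 minutes at room temperature it raises integrity by a similar amount. Additive remaining outside the cells might impose osmotic stress, but the cause is unknown. The lower dose offers no independent proof of uselessness, since 55 mM can fall below the control even where 110 mM helps.

The result would therefore show only that these doses are harmful with this handling. To judge the compound, repeat the experiment at 110 mM with incubations of 0, 5, 10 and 30 minutes, both on ice and at room temperature. Give each its own glycerol control, and stagger the starts to keep the timing exact. Select by integrity after thawing, because unfrozen cells tolerate exposures that reduce freezing survival. Finally, titrate above and below 110 mM at the best incubation, measuring each dose instead of interpolating.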